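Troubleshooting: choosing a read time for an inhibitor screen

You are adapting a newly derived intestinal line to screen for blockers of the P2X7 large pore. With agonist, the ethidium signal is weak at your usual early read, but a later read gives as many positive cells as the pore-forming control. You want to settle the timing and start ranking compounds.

A ranking made now could label compounds as pore blockers in cells that never open the large pore. Ethidium is small enough to accumulate through more restricted routes, and reading later hides the delay.

**Check:** Follow ethidium and the larger TO-PRO-3 over at least 20 minutes in both lines, using vehicle and agonist with and without a selective antagonist. Compare onset times and positive fractions among attached cells.

**Action:** Start screening if both dyes show antagonist-sensitive entry. If only the control admits TO-PRO-3, even after stronger or longer stimulation, screen in a validated line instead.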